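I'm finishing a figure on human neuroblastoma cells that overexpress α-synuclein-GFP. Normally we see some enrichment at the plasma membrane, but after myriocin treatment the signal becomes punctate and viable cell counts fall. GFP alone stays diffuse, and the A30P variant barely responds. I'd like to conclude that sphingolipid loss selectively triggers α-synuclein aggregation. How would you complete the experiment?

Writing that conclusion now could credit α-synuclein with something any abundant membrane-targeted protein would do. Soluble GFP and A30P put little load on membrane trafficking, so both can look healthy when that system is failing. In yeast, blocking sphingolipid synthesis can send harmless anchored GFP into puncta in most cells and can make it toxic. Whether your cells behave alike is not established, so test it directly.

Add GFP carrying a mammalian plasma membrane lipid anchor, using your existing vector and promoter. Before treating, make sure it outlines the cells, leaves viability intact and is about as abundant as α-synuclein-GFP. Then run all four constructs with vehicle and with a myriocin dose that soluble GFP cells tolerate.

Divide each construct's treated viable count by its vehicle count, and tally cells with puncta as a separate outcome. If anchored GFP changes as much as α-synuclein, describe a general problem with membrane-targeted proteins and drop the selective aggregation claim. If α-synuclein changes more, pursue only that difference as possibly specific. Until then, the legend should say that other membrane-targeted proteins might respond identically.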